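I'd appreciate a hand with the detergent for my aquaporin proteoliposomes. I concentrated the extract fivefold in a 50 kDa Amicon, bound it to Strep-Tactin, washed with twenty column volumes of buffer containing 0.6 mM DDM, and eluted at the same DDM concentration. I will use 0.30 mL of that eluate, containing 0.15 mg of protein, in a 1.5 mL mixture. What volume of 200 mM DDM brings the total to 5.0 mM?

The detergent left by a spin concentrator depends on the device and the starting concentration, and cannot be read from micelle mass and cutoff. That matters whenever a retentate goes straight into reconstitution. Your spin, however, came before the affinity column. The long wash replaced the free detergent, and you have not concentrated the eluate, so you can simply use the buffer's 0.6 mM.

Free DDM is 0.6 mM × 0.30 mL, or 0.18 µmol. Add the protein-bound share as usual. This is normally below two grams per gram of protein, so allow up to 0.30 mg, or about 0.59 µmol. You are therefore carrying between 0.18 and 0.77 µmol into the mixture.

Calculate the addition as (target × mixture volume − amount present) / (stock − target). With 7.5 µmol as the first term and 195 mM as the denominator, you need roughly 35–38 µL. Add 36 µL and continue with your normal protocol. The earlier Amicon step needs no correction.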